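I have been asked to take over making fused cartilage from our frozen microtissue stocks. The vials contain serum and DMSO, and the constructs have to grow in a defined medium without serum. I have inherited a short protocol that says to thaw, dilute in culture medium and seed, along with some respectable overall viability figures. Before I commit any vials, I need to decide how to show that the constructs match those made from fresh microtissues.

A viability percentage averages over the whole microtissue, whereas fusion depends on its surface. Assuming even cell density, an outer layer of depth t holds 1 − (1 − t/R)³ of the cells in a sphere of radius R. A 500 µm microtissue could lose its outer 10 µm and still score 88%, so those inherited figures cannot reassure me.

The dilution step worries me most. It takes away protein at the same moment as DMSO, which can kill precisely that layer, presumably by oncotic shock. I would then be building every joint out of dead cells stuck in matrix. I should expect lasting seams with little glycosaminoglycan and weaker staining overall, and I cannot rely on remodelling to erase them.

So I will keep the protein high until the DMSO is washed out. I will warm all solutions, thaw at 37 °C, and wash each 1 mL vial's contents in 10 mL of DMSO-free medium made with 90% serum. Next come five minutes in 50% serum and five minutes in 10%. Only then will I wash and resuspend in the serum-free chondrogenic medium.

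I also want to avoid other causes of poor joints. I will choose five-day stocks over ten-day stocks and set the incubator to 2% oxygen.

The evidence is thin, and the benefit might partly reflect how the DMSO leaves, so I need my own pilot. It will include the old dilution, the graded washes and never-frozen material, all with the same donor, age and oxygen. Confocal live/dead images will tell me where cells die, and an ethanol-killed sample will confirm the stain works. Resazurin alone will not do, since it can drop after thawing even when cells survive. After fourteen days of fusion, I will inspect the interfaces and quantify the Alcian blue-positive area fraction. If a batch already has dead surfaces, I will thaw a replacement where stocks allow.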